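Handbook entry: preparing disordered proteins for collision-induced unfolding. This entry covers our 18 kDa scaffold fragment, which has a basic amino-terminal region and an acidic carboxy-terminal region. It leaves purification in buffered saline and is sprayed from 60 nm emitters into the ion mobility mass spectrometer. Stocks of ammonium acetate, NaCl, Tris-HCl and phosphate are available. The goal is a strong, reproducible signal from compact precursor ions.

1. Exchange into the lowest workable ionic strength, starting near 20 mM ammonium acetate without NaCl. Although narrow emitters tolerate salt and salt can make folded proteins look smaller, here it screens the attraction between the ends. The chain expands and gives extended, higher-charge ions, outweighing any compaction by sodium adducts.

2. Rank alternative recipes by I = ½Σcᵢzᵢ², where cᵢ is each ion's concentration and zᵢ its charge. Count volatile ions, because they also screen. Thus 100 mM ammonium acetate contributes 100 mM.

3. Map the charges again for any new construct. This procedure assumes that oppositely charged regions attract. Folded proteins, chains dominated by like-charge repulsion and specific metal binders may behave oppositely.

4. Test buffer identity separately, because ionic strength cannot rank different chemistries. Tris-HCl may favour compact ions and phosphate may expand them somewhat.

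5. Fix the emitter size and use constant, gentle source settings, so that instrument changes do not mimic buffer effects. Record mobility for every charge state.

6. Normalise each collision cross section (CCS) distribution to unit area, multiply by that state's fraction of total intensity, and sum. Compare the mean and compact fraction across replicates. A single state hides movement between states.

7. Pick an intense, low-charge precursor whose measured mobility is compact, since charge alone does not establish shape.

8. Check that shifts arise in solution. CCS should barely vary with adduct count within a charge state, and a folded protein of similar mass should not expand. If material allows, look for slower NMR diffusion with salt. Coarse-grained simulations across ionic strengths can also check the direction. These checks matter because the supporting evidence covers one protein and no unfolding curves.

9. Report relative population shifts. Sprayed ions are kinetically trapped and do not give exact solution structures.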